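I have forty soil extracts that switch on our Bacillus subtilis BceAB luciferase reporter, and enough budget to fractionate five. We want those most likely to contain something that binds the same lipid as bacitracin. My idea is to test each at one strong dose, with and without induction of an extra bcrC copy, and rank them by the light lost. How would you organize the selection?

Light output reflects both drug sensing and the cell's general capacity to respond. Extra BcrC dims responses to bacitracin and lipid II binders alike, so your ranking could favour the wrong extracts. Instead, run dilution series on a bcrC deletion and its parent, and fit half-maximal doses. Deletion lowers bacitracin's about a hundredfold without detectably moving mersacidin's. Not every lab gets the same result, so try both standards first. If they separate, fractionate the five extracts with the largest parent-to-mutant ratios of half-maximal dose, as candidates for binding assays.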